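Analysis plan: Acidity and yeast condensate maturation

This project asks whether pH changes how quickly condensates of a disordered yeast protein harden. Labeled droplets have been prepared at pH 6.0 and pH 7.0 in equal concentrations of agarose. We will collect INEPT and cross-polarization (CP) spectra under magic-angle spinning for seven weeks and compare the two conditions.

Rigid and mobile signals will be separate outcomes with separate curves. Ranking conditions by INEPT loss could mislead, because droplets that have accumulated solid can give increasingly intense, narrow INEPT lines, probably as their remaining liquid protein tumbles faster.

Acquisition will begin at packing and recur over 48 hours, since solid can emerge within hours. Early CP slopes, fitted with free intercepts and normalized to the two-day signal, will compare the pace of hardening. INEPT fits will permit a dip and a later increase. Weekly sessions will continue past any CP plateau, which the INEPT increase can outlast. We will allow about 10% uncertainty between sessions.

At each age, we will estimate relative mobile population as INEPT area × exp(tH/T2H + tC/T2C), from the total proton and carbon transfer delays and measured transverse relaxation times. Microscopy and supernatant gels of companion samples will screen for dissolution and cleavage.

Reports of a late increase are inconsistent, so we will test for it at each pH.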